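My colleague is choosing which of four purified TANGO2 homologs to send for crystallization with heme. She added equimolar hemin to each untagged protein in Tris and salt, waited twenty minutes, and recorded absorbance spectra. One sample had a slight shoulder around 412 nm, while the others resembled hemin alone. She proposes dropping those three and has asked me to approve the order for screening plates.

I would hold the order, because these spectra cannot yet eliminate any candidate. With ferric hemin, a member of this family may need upwards of four hours to develop its Soret band. A reductant can bring that band forward and strengthen it. Her shortlist could therefore exclude perfectly good binders.

She should give each homolog two tubes containing 10 µM protein and 10 µM fresh hemin, adding 5 mM fresh DTT to one. Both conditions need hemin-only and protein-only controls started simultaneously, since DTT in air can change heme by itself. Everything stays at 20 °C away from light, with scans from 300 to 600 nm at mixing, half an hour, and every hour through six.

After subtracting the buffer-corrected controls, she can find where growth near 412 nm levels off. She should then titrate 0–30 µM hemin in separate tubes, using that wait and the better condition, and shortlist proteins that saturate. The slow response is known mainly from one bacterial homolog, so each candidate needs its own time course.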